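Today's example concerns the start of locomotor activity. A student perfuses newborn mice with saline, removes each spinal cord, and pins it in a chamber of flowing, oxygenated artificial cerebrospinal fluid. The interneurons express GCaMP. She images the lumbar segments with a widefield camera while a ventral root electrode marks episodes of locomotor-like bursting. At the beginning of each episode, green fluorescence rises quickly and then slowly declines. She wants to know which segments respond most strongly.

Most of you would start by aligning the movies to episode onset, calculating the fractional change in fluorescence, and reading the rise as calcium activity. Let's see whether anything stands in the way.

You may remember that this shape deserves suspicion when a running mouse is imaged through cleared skull. There, the amount of blood in the light path changes, and even GFP can brighten quickly and dim slowly. A 405 nm reference may not remove the effect, so that experiment needs matched GFP animals.

But look at where this tissue is. It has been flushed with saline and is lying in a bath. It has no circulation, so no blood can move into or out of the light path when an episode begins. Your first instinct is right, and she needs no GFP group to account for hemodynamics.

So here is what she does. First, she subtracts the camera's dark offset and registers the frames to remove any drift. Second, she outlines each lumbar segment, using the same anatomical landmarks in every cord, and averages the pixels within each outline. Third, she takes onset times from the root recording, keeping episodes that follow a quiet period. Fourth, she defines F0 as the mean fluorescence during that quiet period and computes ΔF/F = (F − F0)/F0. She also looks over the long quiet stretches for bleaching and corrects the trend if there is one.

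Fifth, she averages the aligned episodes within each cord and measures the mean response in a fixed early window. Finally, she compares segments within cords and obtains confidence intervals by resampling cords and then episodes, since repeated episodes from one cord are not independent animals.

She can then report the rise as a population calcium response and say which segments show the largest fractional change.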